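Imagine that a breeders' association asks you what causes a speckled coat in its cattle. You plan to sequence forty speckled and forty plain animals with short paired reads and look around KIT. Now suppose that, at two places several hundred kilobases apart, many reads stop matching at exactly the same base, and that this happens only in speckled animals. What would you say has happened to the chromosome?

You can't yet say, although most of us would want to draw a rearrangement from one place to the other. At cattle KIT, a single piece of DNA missing from the reference can give you that whole picture. One cluster marks where the piece belongs, and the other sits on an intact stretch of chromosome.

Think about the aligner's job. It has reads whose source isn't in the reference, so it settles for the best match and clips off the remainder. A short shared repeat is probably what gives them a foothold. And which animals produce those reads? The carriers do. So the association is real even where the location is wrong.

The essential move is to read through both places. Take high-molecular-weight DNA from speckled and plain animals, homozygous if you can get them, because in a heterozygote PCR prefers the shorter allele. Set primers in the well-aligned flanks of each place and run long-range PCR. A good starting program has ten touchdown cycles, annealing from 70°C and coming down one degree each cycle, then twenty-five cycles at 60°C. For a 13 kb product, give it thirteen minutes of extension at 68°C. Size the products on a 1% agarose gel, and sequence them with long reads. Where a homozygous carrier matches the reference all the way across, nothing is broken.

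Next, give the stray reads somewhere to go. Correct the recovered consensus using your short reads, find its position with BLAST, and put it into the reference. Adjust the two joins until reads no longer clip there. Then remap all eighty animals and look at both original places again. With the missing piece supplied, expect the discordant mapping it caused to largely clear, including at the place you never edited.

So budget for sequencing across both sites, and give the association the allele you recover from those sequences.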